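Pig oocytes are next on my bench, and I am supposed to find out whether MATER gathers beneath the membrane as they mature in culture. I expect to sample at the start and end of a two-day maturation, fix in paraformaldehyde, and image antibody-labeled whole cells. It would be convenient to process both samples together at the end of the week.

Pooling would confound maturation with storage time. In mouse oocytes, some lattice proteins develop a false cortical ring after overnight primary, or even an overnight wait beforehand. Pigs may behave differently, and even the mouse findings vary from lab to lab, so I should check.

I'll split my first fixed sample between immediate short staining, short staining the next day, and overnight primary, then image them identically. Rings appearing only after delay implicate handling, and any others need sections. Meanwhile, each time point gets its own same-day, one-hour primary at room temperature.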